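A protein engineer naturally assumes that a mutation found in every winning clone must be useful. Yet the winners may all descend from one variant that dominated the library before selection, possibly through an amplification bottleneck. A neutral change then looks repeatedly confirmed.

Similarly, a plasmid can be absent from both a bacterial genome assembly and its accompanying graph, although the raw reads contain it. Both outputs follow one simplification process, which possibly discards it. In each case, apparently separate witnesses share an error.

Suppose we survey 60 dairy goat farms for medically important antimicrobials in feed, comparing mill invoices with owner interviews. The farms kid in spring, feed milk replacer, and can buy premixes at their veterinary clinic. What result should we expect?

Expect that the lists may match closely and still be short. Like assembly and graph, both could lose the same item, here a clinic premix that no mill bills and no owner mentions. As with the clones, unanimity would then inflate our confidence.

In dairy cattle, limited evidence puts the loss near half of user herds. For goats it remains a suspicion, so report the agreed count as a minimum until you have done the following.

1. Obtain prescriptions and sales from every attending practice.
2. Ask owners specifically about outbreak treatments added to feed or milk.
3. Link each prescription to a mill delivery, clinic sale or no purchase.
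4. Count farms with a purchase or reported use, listing unfilled prescriptions separately.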